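When testing whether TDP43 needs condensation to regulate splicing, it is unsafe to replace every aromatic residue in its disordered region and blame lost splicing on lost droplets, even with the conserved helix spared. In cultured human cells, replacing all the flanking aromatics impairs reporter exon skipping almost as much as deleting the C-terminal domain. Yet replacing only the phenylalanines with serine blocks visible condensation and largely preserves splicing.

Use that phenylalanine-only mutant, keeping the tryptophans, tyrosine and helix. Expect a small reporter deficit and roughly wild-type cryptic exon skipping in endogenous transcripts. The purified mutant stays soluble at physiological concentrations without RNA, although low RNA concentrations induce weak condensation.

Score droplets against nuclear fluorescence 24 hours after transfection, using a construct with GFP in place of the RNA recognition motifs. Measure splicing with full-length protein in TDP43-knockout cells, comparing it with wild type and a C-terminal deletion at matched expression. Also assay endogenous targets by RT-PCR in stable lines with 2–4 µM nuclear TDP43. This matters because all-aromatic mutants that fail on the reporter retain substantial activity on endogenous transcripts, for unknown reasons.

The reporter failure arises at least partly because the two flanking tryptophans contribute to splicing separately from enabling droplet formation. Replacing just those two with serine impairs reporter splicing much more than replacing the phenylalanines, while droplets, though more liquid, still form. How they contribute is unknown. They could sustain submicroscopic assemblies on RNA, so splicing without droplets does not show that all self-association is dispensable. The phenylalanine mutant tests the need for bulk condensation either way.

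For a different cell type or target, compare your transcript in knockout cells left unrescued or given wild type or the phenylalanine mutant at matched expression. Should only wild type rescue, seek another noncondensing mutant before blaming condensation.

The tryptophan requirement is established for an overexpressed CFTR exon 9 reporter in HEK-293T cells, so do not assume it extends to endogenous targets. The phenylalanine mutant works in those cells on both the reporter and ATG4B, DNAJC5, GPSM2 and ITPR3. Neurons, other TDP43 functions and other proteins remain untested. For another protein, test the aromatic types separately for condensation and function; the first thing to try is replacing only the most abundant type, widening only as needed.

For TDP43, default to the phenylalanine-to-serine mutant, leave the tryptophans alone, and measure endogenous splicing alongside the reporter.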